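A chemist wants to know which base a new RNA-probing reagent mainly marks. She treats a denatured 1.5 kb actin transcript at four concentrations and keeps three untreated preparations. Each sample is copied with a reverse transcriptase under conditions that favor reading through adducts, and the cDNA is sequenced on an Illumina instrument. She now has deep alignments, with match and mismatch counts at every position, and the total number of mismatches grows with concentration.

The natural first move is to pool mismatches by reference base and see which class rises most. Whether that works depends on where an adduct puts its error.

Let f(b) be the fraction of base b that is modified, and let q(b) be the added chance that such a base is misread. When errors are uncommon, the observed rate is approximately

r(b) = r0(b) + f(b)q(b) + s(b),

where r0 is background and s is error induced by modifications on neighboring bases. The increase over background reflects the base's own modification only if s is small.

That condition can fail in R9.4.1 direct RNA sequencing with Guppy. There, modified C can raise mismatches mostly at the already unreliable U, possibly because the pore senses about five nucleotides together. Such data call for ranking individual positions against controls.

These reads, however, come from cDNA on an Illumina instrument. No modified RNA passes through a pore. The reverse transcriptase misincorporates chiefly opposite the adduct, and the sequencer then reads ordinary DNA. Thus s is small, r(b) − r0(b) approximates f(b)q(b), and pooling is appropriate.

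1. Discard low-quality calls and primer-binding regions.
2. In each sample, sum the matches and mismatches over all positions of each reference base.
3. Calculate r(b) as summed mismatches divided by summed matches plus mismatches.
4. Average the untreated preparations to obtain r0(b), and use their spread to gauge noise.
5. Plot r(b) − r0(b) against concentration for all four bases.
6. Report the base with the largest dose-dependent increase beyond that noise.

Because the result is the product of f and q, an adduct that the enzyme copies correctly goes unseen. The chemist should therefore describe her answer as the reagent's main detectable target.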